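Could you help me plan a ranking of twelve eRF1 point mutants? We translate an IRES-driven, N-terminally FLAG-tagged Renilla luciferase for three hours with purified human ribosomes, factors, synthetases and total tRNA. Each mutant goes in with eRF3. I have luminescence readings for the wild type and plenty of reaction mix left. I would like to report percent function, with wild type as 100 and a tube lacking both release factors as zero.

Base the ranking on product length, because your zero may glow almost as brightly as your wild type. Given hours without release factors, ribosomes apparently accept a mismatched tRNA at the stop codon and make a longer enzyme that can still work. A dead mutant could look healthy.

Laboratories differ on this, so check your two reference tubes first, alongside one lacking eEF2 to show real loss of synthesis.

Find the next in-frame stop and the transcript end, allow 0.11 kDa per added codon, and pick a gel that separates those sizes. Divide each reaction between the luminometer and an anti-FLAG blot. Digest a portion with RNase A. Upper bands that survive suggest extended protein, while those that collapse are peptidyl-tRNA.

If the references differ clearly, score each mutant as normally sized product divided by all FLAG signal in its lane. Expect some normal product even in your zero, and blot your cell-derived components for both release factors to check carryover. Use luminescence for ranking only if it separates the references reliably and agrees with the gel.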